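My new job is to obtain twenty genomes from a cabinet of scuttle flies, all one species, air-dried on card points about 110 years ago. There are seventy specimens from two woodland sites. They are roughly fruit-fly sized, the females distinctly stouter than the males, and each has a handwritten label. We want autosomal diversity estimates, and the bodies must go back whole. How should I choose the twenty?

I have a range of body sizes, and nothing stopped decay in these animals except their own drying out. Under those conditions, extra flesh may be a liability: the centre stays moist for longer, and DNA broken in those first days stays broken however good the cabinet is.

My stout females would be the ones at risk. If I reached for the most substantial specimens, I might use up the loan on short fragments and incomplete genomes.

That can happen in pinned Drosophila, where weak libraries tend to come from the heavier females and a 1 mg male can give a good genome after a century or more. Preservation apparently outweighs mass. Still, slow drying is only a possible cause, labs disagree about the pattern, and for scuttle flies it is just my suspicion.

So I'll start with three males and three females from each site. Each gets two hours intact in lysis buffer with proteinase K at 56°C, unshaken, followed by a shallow run of paired 50 bp reads. Within each site I'll compare autosomal insert length, mapped fraction and duplication. Unless the females look clearly better, the remaining eight will be males. For now I'll reserve enough reads to top up two or three of the six females and one or two of the fourteen males.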